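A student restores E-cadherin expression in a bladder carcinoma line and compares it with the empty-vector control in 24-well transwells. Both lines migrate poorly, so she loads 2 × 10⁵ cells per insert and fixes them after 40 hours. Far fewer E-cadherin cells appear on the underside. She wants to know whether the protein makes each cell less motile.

Adhesive cells on a crowded membrane can hold each other on top, hiding or even reversing a motility difference.

**Do her counts establish slower movement?**

No. E-cadherin could lower them simply by promoting clumping.

**How should she repeat the assay?**

She should seed about 2 × 10⁴ cells per insert and fix at the earliest countable time, while both lines remain mostly single. Inserts with 2 × 10⁵ should run alongside for equally long.

**What if the densities disagree?**

She should report both, using the sparse result to estimate individual motility.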